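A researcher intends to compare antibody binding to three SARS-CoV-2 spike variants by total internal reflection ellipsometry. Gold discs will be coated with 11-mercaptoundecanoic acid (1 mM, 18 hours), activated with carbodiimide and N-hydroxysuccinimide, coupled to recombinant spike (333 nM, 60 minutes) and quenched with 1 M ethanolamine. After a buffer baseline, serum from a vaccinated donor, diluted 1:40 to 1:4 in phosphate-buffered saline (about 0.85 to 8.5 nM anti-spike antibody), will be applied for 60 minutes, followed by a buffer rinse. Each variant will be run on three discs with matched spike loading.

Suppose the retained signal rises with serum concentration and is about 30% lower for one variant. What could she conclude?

Ellipsometry responds to material accumulating at the surface, whatever its identity. The stated antibody concentrations correspond to about 0.13 to 1.3 μg/ml of IgG, whereas serum at these dilutions contains roughly 2 to 18 mg/ml of total protein. Other proteins therefore outnumber the antibody about ten thousandfold by mass. The rinse removes the bulk refractive index contribution, but not firmly adsorbed protein.

The main risk is nonspecific adsorption. Ethanolamine quenches activated esters, but does not make a mercaptoundecanoic acid layer resistant to serum, and no protein block or reference surface is described. Albumin, other immunoglobulins and complement can stick to exposed monolayer or to spike. As a rough estimate, such fouling can reach tens to hundreds of nanograms per square centimetre, comparable to the specific binding expected. It also increases with serum concentration, so a rising signal would appear even with no anti-spike antibody present.

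Matched loading makes the comparison between variants more informative, because much of the background should be shared. However, a shared additive background does not cancel in a percentage. If it supplied half the higher signal, a 30% fall overall would mean a 60% fall in specific binding. Alternatively, differences in spike charge or orientation could alter fouling, although the background would need to be both large and quite variant-dependent to explain the entire gap.

She could conclude that one variant surface retains about 30% less serum material. Reduced antibody recognition is a plausible cause, but neither its magnitude nor an affinity difference is established. She should run pre-pandemic or spike-antibody-depleted serum at the same dilutions on each variant, block the surfaces, and test the donor serum on an irrelevant protein surface. An anti-human IgG step would help identify the retained material. A difference surviving these background corrections would support reduced binding of this donor's antibodies to that variant.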